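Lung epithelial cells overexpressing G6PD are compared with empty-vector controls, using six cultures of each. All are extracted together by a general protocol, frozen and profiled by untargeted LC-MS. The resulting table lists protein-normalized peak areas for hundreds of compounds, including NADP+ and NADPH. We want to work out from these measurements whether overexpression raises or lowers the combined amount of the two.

Remeasure fresh cultures with an extraction that preserves both cofactors. The reason follows from how a peak arises.

Ignoring interconversion, area = amount × surviving fraction × instrument response. For each form, therefore:

Observed fold change = true fold change × survival ratio × response ratio.

Overexpression can change extract chemistry, so neither ratio must equal one. Whenever their product opposes and outweighs the true change, the sign flips. Replication only estimates that biased number more precisely, and interconversion distorts it further. Related metabolites, such as pentose phosphates, should be checked for contradictions, but they cannot supply the missing ratios, whose usual sizes are unknown.

To control survival, extract in cold 40:40:20 acetonitrile:methanol:water containing 0.1 M formic acid. Neutralize after three minutes on ice with 9 µL of 15% ammonium bicarbonate per 100 µL, centrifuge cold and analyze that day. To control response, use targeted LC-MS with separate fresh curves and, ideally, labeled internal standards.

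Test both groups by spiking each form at extraction: recovery = (spiked − unspiked) / added. When recovery differences are much smaller than the effect, compare (moles NADP+ + moles NADPH) / protein.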